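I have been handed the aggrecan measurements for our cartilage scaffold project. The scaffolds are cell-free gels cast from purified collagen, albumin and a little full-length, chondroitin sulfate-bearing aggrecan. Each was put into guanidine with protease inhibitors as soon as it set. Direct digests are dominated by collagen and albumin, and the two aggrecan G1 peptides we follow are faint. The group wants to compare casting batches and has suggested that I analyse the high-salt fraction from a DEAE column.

My first question is whether G1 will still be joined to the chains that the column selects. In proteolytically remodelled tissue, much of it is not. The detached domain washes off at lower salt, and G1 peptides can end up fainter after enrichment than before.

That requires cleavage, though. These gels were made from purified components and full-length aggrecan, contained no cells, and were extracted immediately. Nothing here would have built up a pool of free G1. My peptides belong to molecules that should bind tightly, whereas most of the collagen and albumin should pass through or elute sooner.

The signal at equal loading changes by approximately target recovery divided by total protein recovery. I expect the first to be high and the second low, so the group's suggestion is sound.

I will exchange the extracts into 150 mM NaCl buffer at pH 7.5, run the gradient and take the late peak that reacts with dimethylmethylene blue. After deglycosylating and trypsinising every batch the same way, I will compare them with our existing G1 peptides.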